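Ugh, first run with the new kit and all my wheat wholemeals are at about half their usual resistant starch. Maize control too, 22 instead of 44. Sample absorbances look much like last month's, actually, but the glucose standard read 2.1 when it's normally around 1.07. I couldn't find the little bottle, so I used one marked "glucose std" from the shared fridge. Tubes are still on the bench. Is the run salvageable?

Yes, almost certainly. The borrowed standard was probably 2 mg/mL rather than the kit's 1 mg/mL. Results are divided by the standard's absorbance, so doubling it halves everything. Using your usual 1.07 brings the maize control to about 43%, which suggests the digestion was fine.

To get reportable numbers, find the kit's bottle or dissolve 100 mg of dry anhydrous glucose and make it up to 100 mL. Set up 0.1 mL with 3.0 mL of the same GOPOD reagent in quadruplicate, incubate for 20 minutes at 50 °C, and read at 510 nm against a reagent blank. Include the fridge standard diluted with an equal volume of water. If both read about 1.07, recalculate your original readings with the proper standard and record the substitution.

If the fresh standard also reads near 2.1, check the pipette used for standards, since delivering 0.2 mL would do much the same thing.

Don't reread coloured tubes that have stood for hours. Cap and refrigerate the extracts now, and put fresh aliquots of the control and a couple of wheats alongside the new standard, today or tomorrow. Should those disagree with your recalculated values, redo just the colour step for the whole set. You'd only need a new digestion if the control still came out well away from 44%.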